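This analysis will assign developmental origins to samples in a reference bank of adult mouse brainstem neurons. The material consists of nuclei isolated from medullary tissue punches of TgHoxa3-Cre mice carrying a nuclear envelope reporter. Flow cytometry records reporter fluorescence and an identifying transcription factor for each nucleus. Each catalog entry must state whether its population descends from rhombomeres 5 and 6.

Negative samples will be annotated "caudal r6 untested," because TgHoxa3-Cre reaches only r5 and rostral r6. Exclusion will require a negative result with MafB-Cre, which includes all of r6. Since boundary evidence is sparse, we will verify coverage in E11.5 sections against the Egr2-Cre r5 stripe.

Using the same reporter with each driver, we will calculate double-positive nuclei divided by marker-positive nuclei per animal. Populations labeled by all three will be entered as r5, by only MafB-Cre and TgHoxa3-Cre as rostral r6, and by MafB-Cre alone as provisionally caudal r6.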